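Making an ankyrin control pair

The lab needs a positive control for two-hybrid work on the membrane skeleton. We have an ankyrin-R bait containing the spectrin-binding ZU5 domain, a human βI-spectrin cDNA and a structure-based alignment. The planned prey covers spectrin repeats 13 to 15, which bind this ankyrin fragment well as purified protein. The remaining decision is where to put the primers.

1. Cut at the boundaries of the repeats, keeping their helices whole, because this preserves the fold that ankyrin recognizes. Starting inside a domain helps when a prey retains an inhibitor, such as the first helix of β-spectrin's second calponin-homology domain. Repeats 13 to 15 exclude that region and already bind intact, so no such cut is needed.
2. Sequence the junction and blot the fusion to confirm its frame and expression.
3. Plate on a 3-aminotriazole series beside empty-vector controls to distinguish interaction from background growth.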